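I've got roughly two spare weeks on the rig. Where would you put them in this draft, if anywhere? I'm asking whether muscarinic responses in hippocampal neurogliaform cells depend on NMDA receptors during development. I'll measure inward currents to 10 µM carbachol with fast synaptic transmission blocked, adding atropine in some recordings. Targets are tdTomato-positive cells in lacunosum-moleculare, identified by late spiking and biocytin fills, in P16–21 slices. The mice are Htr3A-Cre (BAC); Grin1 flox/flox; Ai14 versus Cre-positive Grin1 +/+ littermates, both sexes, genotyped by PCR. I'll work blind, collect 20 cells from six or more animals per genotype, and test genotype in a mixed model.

Both groups carry the Cre BAC and Ai14 and are littermates, so transgene insertion, Cre exposure and reporter expression are matched. Blinding and a mixed model with animal as a random effect deal with observer bias and clustering. Carbachol also activates nicotinic receptors, but your atropine recordings address that, and blocking fast transmission removes most indirect drive. None of these needs another fortnight.

Losing NMDA receptors could alter cell size or firing as well as muscarinic signalling. A larger cell can pass more current at the same receptor density, and a changed spike delay could affect which cells you accept. However, your recordings and fills already supply capacitance, firing and morphology, so these questions can be examined without more rig time.

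The less secure point is what a red cell means in each group. In controls, it need only mark the right lineage. In the floxed animals, it must also mean that both Grin1 alleles were excised early enough for existing receptors to disappear. Ai14 recombines very readily, so weak or brief Cre expression can turn a cell red while leaving Grin1 functional. PCR genotyping establishes the inherited alleles, not the state of the recorded neuron. Neurogliaform cells in this layer also have mixed embryonic origins, and Htr3A-driven Cre need not act equally in all of them. Deletion may well be efficient, but nothing in the draft shows it. Retained receptors would shrink a real effect and make a null result uninterpretable, and your carbachol recordings cannot reveal them with fast transmission blocked.

I would spend the time confirming functional loss in red, late-spiking cells at about P16. Record evoked NMDA currents at +40 mV, relative to AMPA currents and confirmed with APV, in roughly ten cells per genotype across three animals each. If they are absent from nearly all mutant cells and clear in controls, run the study unchanged. If a substantial share retain them, move to an earlier or stronger driver before collecting the main dataset.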